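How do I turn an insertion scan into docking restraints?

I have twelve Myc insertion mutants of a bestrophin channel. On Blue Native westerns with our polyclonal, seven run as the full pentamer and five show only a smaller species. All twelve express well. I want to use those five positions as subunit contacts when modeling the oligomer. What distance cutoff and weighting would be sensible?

Those five positions are not yet usable restraints, because the mutants may still form pentamers. Insertions and subunit packing can leave a complex invisible to a polyclonal that readily detects smaller species. Run paired native blots from each extract with the polyclonal and anti-Myc, titrating both. Record chloride currents too, since Myc can also escape detection. Drop sites with a specific pentamer band on either blot, and treat active mutants lacking it as unresolved. Keep those with only smaller forms on both blots and correspondingly altered currents. Weight even these loosely, since insertions can act indirectly.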